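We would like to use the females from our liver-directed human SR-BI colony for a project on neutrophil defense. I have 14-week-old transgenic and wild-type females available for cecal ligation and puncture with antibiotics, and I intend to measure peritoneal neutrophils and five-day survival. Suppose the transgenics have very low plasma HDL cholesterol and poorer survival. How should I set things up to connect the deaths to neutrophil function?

Treat your transgenics as potentially adrenal-insufficient. In males of one such line, the adrenals hold almost no lipid despite barely expressing the transgene, and corticosterone lags behind wild-type during early, antibiotic-treated sepsis. A two-group comparison could mistake that for a neutrophil effect.

Measure serum corticosterone against wild-type females 24 hours after surgery, at a matched hour. HDL cholesterol cannot stand in for this. Then pilot steroid and vehicle arms in both genotypes. Give 1.6 mg/kg 6α-methylprednisolone with 40 µg/kg fludrocortisone acetate under the skin directly after surgery, in 20 mL/kg saline with 3% dimethyl sulfoxide, and halve the doses for four further daily injections.

Is this sure to work? In male overexpressers you can count on a marked benefit, though around half still die. In females neither the deficit nor the rescue is established, so the regimen is something to try, while watching for harm to controls that could mimic rescue. Go ahead with the small pilot, and assess each genotype against its own vehicle-treated females.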